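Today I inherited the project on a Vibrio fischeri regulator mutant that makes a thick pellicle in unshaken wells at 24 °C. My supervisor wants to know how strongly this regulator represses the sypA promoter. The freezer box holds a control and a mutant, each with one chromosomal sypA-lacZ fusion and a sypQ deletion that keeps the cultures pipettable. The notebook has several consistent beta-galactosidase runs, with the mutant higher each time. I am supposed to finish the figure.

First I need to build wild type and regulator mutant with the same single-copy reporter and every matrix gene intact, because that pair supplies the effect size. The shared sypQ deletion cancels only if it does not interact with the regulator mutation. It can make a negligible effect look about twofold, and repeating the runs or rebuilding the same genotypes would reproduce that faithfully.

I will grow all four strains together as independent replicate cultures, unshaken, at 24 °C, in the pellicle medium. Shaking could hide an effect. If the old strains carry other convenience deletions, each needs its own check.

I will collect pellicle and liquid together, disperse them thoroughly, and read OD600 from the suspension I assay. If clumps remain, I will cross-check against total protein, since undercounted biomass inflates the stickier strain's activity. I will correct for debris as follows:

Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

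The figure will show mutant divided by wild type for the intact pair, with a confidence interval and the absolute difference. If that ratio sits close to one, I will report no substantial transcriptional effect.

Separately, I will run a two-way ANOVA on log activity, with regulator and sypQ status as factors. Its interaction term compares the two ratios. If they agree within a usefully narrow interval, we can keep the easy strains for this promoter and condition. Otherwise I will verify the genotypes and normalisation, then use the intact value.

The pellicle could need this polysaccharide without the regulator controlling its transcription, so I will also test the cellulose promoter in intact strains.

I should not presume the outcome. The evidence for this distortion covers one regulator and promoter, its mechanism is unknown, and measurement error in sticky cultures is not fully excluded.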